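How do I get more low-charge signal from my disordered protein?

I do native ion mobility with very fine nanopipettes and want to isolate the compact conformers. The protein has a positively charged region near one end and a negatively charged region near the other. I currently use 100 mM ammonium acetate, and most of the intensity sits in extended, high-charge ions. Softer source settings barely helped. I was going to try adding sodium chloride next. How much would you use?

Use none, and cut the ammonium acetate to about 20 mM if your protein tolerates it.

Your oppositely charged regions probably pull the chain together. Dissolved ions screen that pull, so it expands and sprays with more charge. That outweighs any tightening from sodium adducts.

Rank buffers by ionic strength, I = ½Σcᵢzᵢ², summing concentration times charge squared over all ions, volatile ones included. You are already at 100 mM, and NaCl would only raise it. Test other buffer chemistries separately, as they have effects of their own.

Run both concentrations in replicate with the same emitter size and gentle settings. Weight each charge state's area-normalised cross section distribution by its intensity share, add them, and compare the compact fractions. A single state hides movement between states. Then isolate a strong, low-charge peak with compact mobility.

This has little testing across proteins, so run a folded control of similar mass, which should not expand in the stronger buffer. Chains governed by like-charge repulsion or specific metal binding may behave oppositely.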